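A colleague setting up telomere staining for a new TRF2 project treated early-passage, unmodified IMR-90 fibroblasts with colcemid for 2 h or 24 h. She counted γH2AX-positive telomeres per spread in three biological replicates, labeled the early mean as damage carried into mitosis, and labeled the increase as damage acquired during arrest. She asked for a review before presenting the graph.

Her labels are sound. Brief colcemid treatment becomes misleading when a shelterin alteration, such as certain TRF2 substitutions, lets telomeres lose protection ahead of the usual delay of roughly four hours. Such alleles need direct interphase counts before their early foci can be assigned an origin. Her fibroblasts are unmodified, so the 2 h harvest falls before mitotic deprotection begins and reasonably represents inherited damage. She should subtract the 2 h mean from the 24 h mean within each replicate and present the three differences with their average.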